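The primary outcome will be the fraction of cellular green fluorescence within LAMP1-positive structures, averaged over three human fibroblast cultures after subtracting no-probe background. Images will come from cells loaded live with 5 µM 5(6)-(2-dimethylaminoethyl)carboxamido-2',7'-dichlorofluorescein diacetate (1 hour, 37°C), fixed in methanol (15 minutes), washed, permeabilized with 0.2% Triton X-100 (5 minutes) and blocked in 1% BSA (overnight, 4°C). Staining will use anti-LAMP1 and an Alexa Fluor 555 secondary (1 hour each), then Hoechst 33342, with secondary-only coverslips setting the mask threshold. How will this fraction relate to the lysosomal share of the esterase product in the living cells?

The dye's tertiary amine holds it in lysosomes by protonation, with no covalent anchor. Methanol collapses the pH gradient and extracts membranes, so this small molecule will mostly wash away, with Triton and overnight blocking removing more. Even loss could preserve a fraction, but whatever remains here will reflect where dye sticks in fixed cells. LAMP1 should stain well while green falls close to background, so the fraction will not estimate the live lysosomal share. We will instead image living cells straight after loading, using a mask from preloaded, chased far-red dextran or LAMP1-mCherry, and report the share of fluorescence, since lysosomal acidity partly dims the dye.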